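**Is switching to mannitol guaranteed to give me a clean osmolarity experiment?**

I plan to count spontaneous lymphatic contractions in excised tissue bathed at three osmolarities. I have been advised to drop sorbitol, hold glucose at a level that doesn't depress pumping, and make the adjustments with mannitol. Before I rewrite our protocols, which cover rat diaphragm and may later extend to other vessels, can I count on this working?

**Best answer**

In rat diaphragm, mannitol is the better choice and works well for short recordings. That is not a guarantee for every vessel.

Sorbitol slows rat diaphragm lymphatics dose-dependently even when osmolarity stays constant, so a sorbitol series mixes two effects. Replacing half of a 33 mM glucose supply with mannitol largely preserves frequency for about 20 minutes, although replacing all of it slows contractions slightly. Glucose also matters: mouse popliteal lymphatics contract less often in 23 mM than in 5 mM.

For the diaphragm, proceed as follows.

1. Make a base of 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl2, 2 mM MgCl2 and 16.5 mM glucose, at pH 7.4 and 37°C.
2. Compare frequency at that glucose level and at about 5 mM, since whether 16.5 mM suppresses this tissue is unsettled. If it does, lower it, rebalance osmolarity and revalidate the solutions.
3. Add 1, 16.5 or 33 mM mannitol for 290, 308 or 324 mOsm, and confirm by osmometer. Leave NaCl alone, because removing it to reach 290 mOsm nearly stops these vessels.
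4. Equilibrate at your non-suppressive glucose level, record 5 minutes in the 308 mOsm control, and give each specimen one test solution.
5. Compare peak and late frequency with baseline and with time-matched controls.
6. Finish within about 20 minutes of first mannitol contact, counting equilibration. Limited bench experience suggests that frequency becomes inconsistent afterward.

When you move to other vessels, treat sorbitol as suspect and test mannitol at constant osmolarity and non-suppressive glucose against time-matched vessels without it. Record within the period where they agree, changing the dose or osmolyte if they separate early.

For now, rewrite the diaphragm protocol around fixed glucose, the three mannitol solutions and a 20-minute timer.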